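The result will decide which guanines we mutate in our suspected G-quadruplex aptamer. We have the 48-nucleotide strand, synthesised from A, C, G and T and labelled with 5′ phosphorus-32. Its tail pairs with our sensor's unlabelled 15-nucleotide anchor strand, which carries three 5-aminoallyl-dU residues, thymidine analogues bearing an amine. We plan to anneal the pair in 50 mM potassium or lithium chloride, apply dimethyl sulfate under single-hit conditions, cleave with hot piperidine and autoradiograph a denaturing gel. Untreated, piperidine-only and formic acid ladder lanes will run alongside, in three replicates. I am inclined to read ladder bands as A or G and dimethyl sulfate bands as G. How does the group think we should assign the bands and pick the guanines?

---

Only molecules carrying the phosphorus-32 will appear on the film, so each band is a fragment running from the aptamer's 5′ end to a cleavage site. That strand contains just the four ordinary bases. Formic acid depurinates A and G, while dimethyl sulfate followed by hot piperidine cleaves mainly at guanines methylated on N7. Faint adenine bands are possible, but the known sequence and the ladder will identify them.

The aminoallyl residues make me pause, since modified bases can react unusually. They sit on the unlabelled anchor, though, so any cleavage there is invisible, and the strands separate on the denaturing gel. Could their amines consume the reagent? They are mostly protonated near neutral pH, and three per anchor at micromolar concentrations or below are negligible beside millimolar dimethyl sulfate. They could in principle form a Schiff base with an abasic site on the labelled strand, but that link is reversible, and hot piperidine in vast excess drives such sites to cleavage. I would not expect shifted bands.

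Next I wonder whether pairing with the anchor could mimic quadruplex protection. Watson–Crick pairing leaves guanine N7 exposed in the major groove, whereas a G-quartet uses N7 in a hydrogen bond. Tail guanines should therefore stay reactive, and the duplex is present in both salts anyway. Potassium stabilises quartets far better than lithium at the same ionic strength, so that comparison isolates the relevant folding. Background breakage would show in the untreated and piperidine-only lanes, while single-hit conditions keep one methylation from opening the fold to further attack.

I am confident that the proposed reading is sound, and I would go ahead as planned. Read ladder bands as A or G and dimethyl sulfate bands as G, counting upward from the shortest fragments at the 5′ end. The guanines to mutate are those whose bands are consistently weaker in potassium than in lithium, relative to total lane signal, across the three replicates.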